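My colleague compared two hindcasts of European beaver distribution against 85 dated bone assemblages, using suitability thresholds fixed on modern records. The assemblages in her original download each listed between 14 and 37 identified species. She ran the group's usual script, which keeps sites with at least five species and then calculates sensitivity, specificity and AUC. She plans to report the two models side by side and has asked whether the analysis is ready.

She can report the comparison as planned. A richness minimum can lower specificity and AUC while raising sensitivity when the discarded sites lie disproportionately in predicted-unsuitable areas. That requires some sites to be discarded. Her poorest assemblage has 14 species, so the script kept all 85 and the places tested are unchanged. Trying every minimum up to ten would produce identical scores.

She should give presence and absence counts, state that no sites were excluded, and emphasise sensitivity because fossil absences remain uncertain. Specificity and AUC provide the usual check on overprediction.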